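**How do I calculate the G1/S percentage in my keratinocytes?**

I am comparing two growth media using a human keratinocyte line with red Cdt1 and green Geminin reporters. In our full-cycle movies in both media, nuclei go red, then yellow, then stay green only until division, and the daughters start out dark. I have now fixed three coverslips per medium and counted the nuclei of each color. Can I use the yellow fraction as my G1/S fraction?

**Best answer**

Yes. For each coverslip, divide the number of yellow nuclei by the total number of nuclei. Use the same intensity thresholds for both media, and compare them across independent cultures.

That calculation goes wrong when the Cdt1 probe comes back before division. This happens with axolotl FUCCI, which is double-positive at G1/S and again from G2/M through mitosis. Color cannot distinguish those groups, so you would give EdU for long enough to span G2, ending at fixation. Unlabeled double-positive cells would be G1/S, since they have yet to replicate detectably, and labeled ones would be G2/M.

Your movies settle the matter. The cells stay green only until they divide, so yellow occurs once per cycle in both media. There is no second group for EdU to separate.

Labs have had mixed results on the second window, and it may not occur in every system, so track a complete cycle again if you change construct or species. For these coverslips, go ahead, bearing in mind that a G1/S fraction alone does not measure proliferation rate.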